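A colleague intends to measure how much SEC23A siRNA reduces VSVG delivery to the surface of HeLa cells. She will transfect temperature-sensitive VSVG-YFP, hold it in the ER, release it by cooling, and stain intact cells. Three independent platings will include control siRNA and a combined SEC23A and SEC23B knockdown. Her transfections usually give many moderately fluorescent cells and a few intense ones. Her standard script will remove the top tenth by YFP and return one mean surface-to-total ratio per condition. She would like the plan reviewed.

Trimming and averaging is common practice, but here it throws away the clearest defect. SEC23A knockdown reduces transport by about a tenth in low-to-medium expressers and by nearly a third in high expressers, although those sizes are rough and thinly supported. Simply restoring the bright cells would not be enough, because the moderate majority would still dominate the mean.

I recommend these changes.

1. Replace the brightness filter with a health filter. Accept all healthy YFP-positive cells, even those lacking surface stain, and verify that neither the camera nor the antibody staining is saturated.
2. For each cell, compute (surface signal − surface background) / (total YFP − YFP background).
3. Define YFP bins from the observed distribution before comparing conditions. No accepted cut-off exists, but the same boundaries must apply throughout.
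4. Compare SEC23A knockdown with control in each bin across the three platings. Confirm that YFP levels are similar within the bin, and acquire more images if there are few intense cells.
5. Rerun the comparison with shifted boundaries to make sure the conclusion survives.

The double knockdown should stay, since it holds VSVG in the ER and makes a workable positive control. That block is strong enough to show without binning, however, so seeing it would not prove that her script can catch a milder defect.

In the write-up, she can say that SEC23B sustains most transport at modest VSVG levels. She should not assert that it is overwhelmed in bright cells. That is possible, but so are other differences, such as greater ER stress, and binning cannot distinguish them. A defect in those cells also does not establish one at natural cargo levels.

I would approve the experiment with the revised script. She should report each expression range separately, pooling only if the effect proves flat over a well-sampled range and the conditions express similarly overall.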